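A living cell starts reacting to us well before we start measuring it. Take BeHAPe cells, a human line used for electrical recording. Resuspend them in fresh medium or pipette them hard, and their membranes blister, so that an electrode struggles to seal. This fragility probably comes from an unintended mutation.

Or take cotton seedlings, given a reporter gene by bacteria. The delivery itself switches on wound genes, so activity that you credit to the plant's everyday regulation may be its answer to infection. In both, getting the specimen ready changes it. Now try a prediction.

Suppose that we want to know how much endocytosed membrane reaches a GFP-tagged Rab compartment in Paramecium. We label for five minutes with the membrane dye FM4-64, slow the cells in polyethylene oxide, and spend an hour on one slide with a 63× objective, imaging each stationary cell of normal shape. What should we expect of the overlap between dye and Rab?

Notice that our last specimen has spent an hour alive in restraint. Cells have time to respond to such treatment, and their response gets recorded as ordinary biology. The mount is our pipette, our infection, and internal membranes are what might change.

We have reason to suspect that they will. In another ciliate, Tetrahymena, immobilized cells can develop what look like phagosomes full of smaller vesicles, possibly from stress. These accumulate FM4-64 and become commoner with time, especially in polyethylene oxide. If Paramecium makes them and they lack our Rab, overlap should fall, and we would underrate that compartment. If they carry it, overlap could rise.

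So follow a pilot slide in the dye channel, and compare fresh and old mounts at the same time after labeling. If the bodies appear, retire each slide before they become common. Then hide the GFP, focus through every cell, and capture and quantify only those with few or none.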